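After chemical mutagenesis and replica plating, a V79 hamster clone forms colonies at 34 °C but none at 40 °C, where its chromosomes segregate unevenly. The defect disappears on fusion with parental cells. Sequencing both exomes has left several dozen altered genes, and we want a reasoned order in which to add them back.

Consider how this clone reached us. The mutagen scattered lesions without regard to mechanism, and the screen imposed just two conditions. Writing A for a gene's available activity and R for the activity required, they are:

A(34) ≥ R(34), and A(40) < R(40).

One solution has A falling with temperature, which describes a heat-labile protein. Another has A = 0 throughout, with R(34) = 0 and R(40) > 0, which describes complete loss of a gene needed only in heat.

Discarding truncations therefore assumes R(34) > 0, something nobody measured. Demanding database essentiality usually assumes R(37) > 0, which appears in neither condition.

Accordingly, retain all clone-specific homozygous or hemizygous protein-altering variants, including stops, frameshifts and canonical splice changes. Both solutions predict failure of the process the gene serves, so rank by relevance to chromosome segregation and related events. Test the best matches from each solution first, using essentiality only to support heat-labile candidates.

The inequalities do not say how often each solution occurs, and evidence on that is sparse. A parental knockout that grows at 34 °C, fails at 40 °C and recovers with cDNA would establish the second.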